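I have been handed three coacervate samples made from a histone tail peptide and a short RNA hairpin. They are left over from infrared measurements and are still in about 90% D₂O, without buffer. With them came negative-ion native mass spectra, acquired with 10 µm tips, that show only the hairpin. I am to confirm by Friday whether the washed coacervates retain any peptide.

Heavy water can almost erase a peptide's negative-ion signal while leaving RNA looking normal. The likely reason is heavy sodium adduction, which scatters the signal over many small peaks. I therefore cannot read these spectra as showing that the peptide washed out. Nor can I simply blame its positive charge, since basic peptides can give strong anions from H₂O.

What I need most is the same preparation in ordinary water. I will make that, along with versions in about 10, 25, 50 and 90% D₂O, holding concentration and tip size fixed. Each loaded tip will give me both polarities without retuning, and I will repeat every condition.

For peptide and hairpin separately, I will divide the tallest peak's signal-to-noise in H₂O by its value at each D₂O level. I will also count sodium adducts, which lie about 22/z apart, or 21/z where sodium displaces deuterium. Isotope broadening can cost some height in either polarity. A far steeper fall in negative mode, with lengthening adduct ladders, would implicate the solvent. Desalting is no shortcut, because desalted samples remain vulnerable.

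Next I will try to recover peptide from the original tubes with tips of about 1 µm, then ammonium acetate, then in-source activation near 100 V, adjusted for our instrument. Activation goes last because it may break complexes. I expect only partial recovery.

My answer will draw on both solvents and both polarities. In H₂O the peptide may mask the hairpin, so any ratio must come from quantitative NMR. If I need to uncover the RNA, the original conditions suit that purpose: negative ions, 90% D₂O, wide tips and no ammonium salt.

This behaviour is documented for only a few analytes, so my own series must show whether it applies here. I will not turn the losses into correction factors.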